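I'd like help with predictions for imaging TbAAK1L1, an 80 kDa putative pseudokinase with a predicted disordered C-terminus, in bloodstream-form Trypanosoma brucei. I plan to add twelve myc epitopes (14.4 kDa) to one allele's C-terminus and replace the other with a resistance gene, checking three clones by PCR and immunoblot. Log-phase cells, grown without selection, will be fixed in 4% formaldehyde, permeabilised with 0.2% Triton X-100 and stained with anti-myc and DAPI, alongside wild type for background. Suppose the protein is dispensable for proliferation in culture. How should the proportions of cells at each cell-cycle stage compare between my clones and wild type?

Let's list what separates our clones from wild type: one allele is gone, the other carries a tag, and the cells have been through transfection and cloning.

Could 14.4 kDa of myc cripple the only copy? It could, even on a disordered tail, particularly if that tail binds partners. But the worst loss of function is effectively a null, and we are supposing the protein is dispensable for proliferation. To shift the cycle appreciably, the fusion would probably have to become toxic, which is unlikely from a single endogenous locus, even if a replacement 3′ UTR changes expression somewhat.

Do the handling effects cancel? Neither culture is under drug selection, and both receive the same fixation and staining. Density could matter because crowded bloodstream forms slow down, but both are in log phase. Scoring kinetoplasts and nuclei by DAPI in all cells, regardless of myc signal, keeps the readout equivalent.

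We should therefore expect all three clones to match wild type within counting error, at roughly 70–80% 1K1N, 15–20% 2K1N and 5–10% 2K2N, with few abnormal forms. That match would not prove that the tagged protein functions or localises normally, since a nonfunctional version should give the same profile.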